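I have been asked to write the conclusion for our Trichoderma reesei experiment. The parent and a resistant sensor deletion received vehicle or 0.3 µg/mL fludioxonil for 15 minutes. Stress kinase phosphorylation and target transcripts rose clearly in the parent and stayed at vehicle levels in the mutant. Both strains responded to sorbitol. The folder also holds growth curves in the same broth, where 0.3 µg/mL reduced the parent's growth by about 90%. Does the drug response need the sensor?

A single dose can mislead when it lies far above what inhibits growth, because excess drug may activate the pathway by another route and make the sensor look dispensable. Is that a concern here? The treatment was 0.3 µg/mL, and so is the concentration giving 90% inhibition, which makes the ratio one. There is no large excess, the parent responds clearly, and sorbitol shows that the mutant's pathway works. I can take the comparison at face value. I will write that the response requires the sensor at 0.3 µg/mL under these conditions.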